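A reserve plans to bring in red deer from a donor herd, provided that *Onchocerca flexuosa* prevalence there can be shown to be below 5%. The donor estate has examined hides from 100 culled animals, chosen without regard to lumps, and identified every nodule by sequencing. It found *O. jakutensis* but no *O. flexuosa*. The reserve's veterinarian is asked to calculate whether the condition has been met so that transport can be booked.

A positive record requires two events. The deer must be infected, with probability p, and that infection must be detected, with probability s. For n independent animals,

P(no positives) = (1 − ps)^n ≈ exp(−nps).

Setting this to 0.05 gives nps ≈ 3, so the upper 95% limit is

p ≈ 3/(n × s).

Assuming s = 1 gives 3%, an apparent pass. Passing actually requires s to exceed about 0.6.

But s cannot exceed the probability that an infected deer has a nodule on the surface examined. Skinning carries *O. jakutensis* nodules away on the hide and leaves most *O. flexuosa* nodules in the carcass's back fascia. Here s is therefore unmeasured and possibly near zero, however accurate the sequencing. No limit follows, and the condition has not been demonstrated.

To raise s, examine further hides together with their untrimmed carcasses, covering the fascia from shoulder blades to sacrum and the thighs. Identify worms from each surface morphologically and by nd5 or cox1. Then recalculate, counting only fully examined deer in n and stating the value assumed for s.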